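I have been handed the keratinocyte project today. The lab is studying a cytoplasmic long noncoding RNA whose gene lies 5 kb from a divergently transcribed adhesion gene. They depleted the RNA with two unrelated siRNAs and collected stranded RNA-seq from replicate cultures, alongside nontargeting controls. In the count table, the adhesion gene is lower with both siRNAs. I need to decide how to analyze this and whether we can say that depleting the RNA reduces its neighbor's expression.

I should run the ordinary differential expression test on gene counts, comparing each siRNA with the controls. Had we cut the locus out, I would first inspect coverage on both strands, because a deletion can remove termination signals and let surviving promoters transcribe into a neighbor. But we used siRNAs, so every termination signal is still in the DNA. I will confirm the knockdown and check that the two reagents agree. If the decrease holds for both, I will report that depletion lowers the adhesion transcript, leaving open whether the effect is direct.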